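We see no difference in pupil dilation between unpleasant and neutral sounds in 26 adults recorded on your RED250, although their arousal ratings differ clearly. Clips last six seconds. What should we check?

Check event timing and the analysis window first. Arousing sounds usually add only a tenth or two of a millimetre, which is easily diluted. Plot both conditions from one second before onset to a few seconds after offset. Both should start dilating within about a second.

- If neither does, suspect the markers or cleaning. Check onsets against the presentation log, remembering that raw SMI timestamps are usually in microseconds. Set zeros to missing and pad blinks by 100 ms before interpolating.
- If the curves separate late, the shared orienting response may be swamping your average. Try 2 to 6 seconds against a one-second baseline, reporting the new window as exploratory.
- If baselines are still falling, suspect carryover. Include the previous sound's category in the model, and leave 8 to 10 seconds between clips next time.
- If both dilate equally, verify the condition labels, then compare loudness and onset abruptness, since both drive dilation.
- If traces are noisy, compare data loss and gaze position by condition, and check that the rating screen doesn't change brightness. Count loss from the analysed eye's raw samples in each clip and baseline, since SMI's tracking ratio can stay high through long dropouts labelled as blinks.

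If all that is clean, model trial-level dilation against arousal ratings, with random effects for participant and sound. With 26 people you have 80% power only for paired effects of about d = 0.57, so report the confidence interval before concluding there is no effect.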